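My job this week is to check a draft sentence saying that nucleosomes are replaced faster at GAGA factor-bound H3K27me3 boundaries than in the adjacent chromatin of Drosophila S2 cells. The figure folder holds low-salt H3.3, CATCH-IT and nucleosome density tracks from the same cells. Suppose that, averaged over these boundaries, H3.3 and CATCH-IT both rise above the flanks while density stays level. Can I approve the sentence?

I first need to see what the claim rests on. I would object if it were H3.3 alone, because an amount of histone doesn't give a rate. At dCTCF-bound boundaries and several other classes in S2 cells, the average low-salt H3.3 peak sits where metabolic labeling of new histones drops. Those positions are also short of nucleosomes, which complicates reading the labeling.

Here, though, CATCH-IT supplies the labeling, it comes from the same cells, and it goes up with H3.3 across the very class the sentence describes. That fits the known behavior of GAGA factor sites, where the two signals increase together. Density matches the flanks, so the extra label doesn't simply reflect extra nucleosomes. The comparison I would have requested is already in the folder, and it supports faster replacement.

I'll keep the three average profiles side by side in the figure, cite CATCH-IT as the evidence for replacement and mention the accompanying H3.3 enrichment. No further experiment is needed, and I'll approve the sentence for this boundary class.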